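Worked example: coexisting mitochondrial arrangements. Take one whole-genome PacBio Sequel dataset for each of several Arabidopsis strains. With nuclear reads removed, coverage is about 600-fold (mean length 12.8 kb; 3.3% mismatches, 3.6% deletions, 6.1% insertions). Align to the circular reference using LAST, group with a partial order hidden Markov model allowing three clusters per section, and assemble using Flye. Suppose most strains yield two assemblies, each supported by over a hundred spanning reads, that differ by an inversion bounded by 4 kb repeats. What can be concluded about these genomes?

Your inference depends on whether individual reads connect unique sequence on both sides of the repeat, since an assembler can otherwise join the flanks either way. A 4 kb repeat with 500 to 1,000 bases of anchor on each side requires 5 to 6 kb. With 12.8 kb reads at 600-fold coverage, roughly 300 to 400 should span each copy, which fits over a hundred for each arrangement. The 13% error rate will not make one long unique flank look like another. Likewise, allowing three clusters could split or merge groups, but cannot create those connections within reads.

Artificial joins are another possibility, but ligation chimeras occur at scattered positions, and standard PacBio genomic libraries have no PCR step to encourage template switching. They would need to account for a large fraction of the reads at one particular repeat, which is implausible.

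Nuclear copies of mitochondrial DNA deserve a thought too, because reads from the large chromosome 2 insertion known in Col-0 could survive your filter. However, a single nuclear copy in a typical Sequel dataset would supply roughly a few tens of spanning reads. That could mimic a rare variant, but is a poor explanation for over a hundred reads per arrangement across most strains.

You can conclude that both arrangements coexist at substantial frequency in the sampled material from most strains, as expected from homologous recombination between large inverted repeats. Spanning-read counts give their approximate proportions. The data don't show whether both occupy the same cell or mitochondrion, how quickly they interconvert, or whether the molecules are circular, linear or branched. Strains yielding one assembly may still carry the other arrangement at a lower level.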